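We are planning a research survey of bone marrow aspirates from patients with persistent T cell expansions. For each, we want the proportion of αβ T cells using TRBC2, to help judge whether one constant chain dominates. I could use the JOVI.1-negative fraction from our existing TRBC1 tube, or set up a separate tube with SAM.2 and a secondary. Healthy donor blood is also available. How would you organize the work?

A quick figure from either tube could misjudge which chain dominates. Some T cell tumors stain for neither chain, so subtraction would wrongly call them TRBC2+. TRBC1 alone also produces spurious dim subsets in some panels, even in people without T cell cancer. Meanwhile, indirect SAM.2 scores fewer healthy T cells than JX1.1 does, so its positive gate can read low. Labs report differing results, and the ranking is not established for patient marrow, so you will need your own check.

1. Stain for both chains in one tube, and analyze viable CD3+TCRγδ− singlets. Make sure that the added antibodies do not dim JOVI.1 and that no secondary binds another primary.

2. Begin with blood from several healthy donors, whose αβ T cells nearly all carry one chain. Accept the stain only if it yields two clear populations, with few cells staining for both or neither. Do not accept it merely because the ratio looks normal.

3. Treat a large double-negative group in those donors, alongside sharp TRBC1 staining, as a sign that TRBC2+ cells may be escaping detection. Compare SAM.2 with another reagent, such as JX1.1, and take whichever separates better. If you are tied to SAM.2, try titrating and then reassess, as this is not a proven fix.

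4. Validate the chosen panel on marrow, including patient material, before starting the survey.

5. Express TRBC2+ cells as a percentage of all αβ T cells, including double negatives. Normalizing to single positives leaves detection bias, and here it could also hide an abnormal population that stains for neither chain.

Inferring TRBC2 from TRBC1 negativity is a fallback reserved for healthy cells with two clean peaks. Your aspirates do not qualify, so start the survey once the combined stain is validated, and count directly.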